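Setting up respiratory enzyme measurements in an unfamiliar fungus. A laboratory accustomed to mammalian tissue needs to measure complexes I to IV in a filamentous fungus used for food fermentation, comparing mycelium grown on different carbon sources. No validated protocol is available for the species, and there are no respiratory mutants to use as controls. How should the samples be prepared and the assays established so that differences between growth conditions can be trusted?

Use mitochondrial fractions and validate each assay with inhibitors. Harvest at least four independent cultures per carbon source at matched growth stages. Grind chilled mycelium with sand in buffered 0.3 M sucrose, EDTA and protease inhibitors, clear at 1,500 g, pellet at 12,000 g, and freeze-thaw identically.

Measure complex I as piericidin-sensitive deamino-NADH:decylubiquinone activity, because alternative dehydrogenases oxidise ordinary NADH and rotenone may work poorly. Use malonate-sensitive succinate:DCPIP activity for II, antimycin-sensitive decylubiquinol:cytochrome c activity for III, and cyanide-sensitive cytochrome c oxidation for IV. Block alternative oxidase with SHAM where it competes for quinol.

Titrate inhibitors and confirm linearity with protein for each condition, mixing extracts to reveal interference. Include mammalian mitochondria and a pooled fungal reference. Report rates per protein and per citrate synthase, since carbon source can change both.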